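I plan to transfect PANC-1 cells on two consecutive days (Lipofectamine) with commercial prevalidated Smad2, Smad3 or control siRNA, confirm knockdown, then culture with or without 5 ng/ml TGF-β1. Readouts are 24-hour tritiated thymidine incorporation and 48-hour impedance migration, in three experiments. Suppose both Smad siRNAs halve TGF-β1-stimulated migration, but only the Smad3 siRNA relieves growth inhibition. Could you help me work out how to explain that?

Smad2 and Smad3 are activated by the same receptor but are not interchangeable. Smad3 binds DNA directly, whereas full-length Smad2 relies largely on partners, so they can control different genes. Before relying on that, it is worth asking whether the comparisons could create your pattern.

Their sequences are similar enough that one siRNA might silence both. But if the Smad2 siRNA substantially depleted Smad3, it should also relieve growth inhibition, and it does not. The reverse, with the Smad3 siRNA depleting Smad2, could explain the shared migration effect, but would require knockdown approaching that of the dedicated Smad2 reagent. That is unlikely with prevalidated sequences. Probing both proteins in your planned knockdown check will settle it and show whether depletion is comparable.

Cell number is another difference that the control siRNA does not cancel. Smad3-depleted cells keep dividing in TGF-β1, and impedance over 48 hours can reflect proliferation as well as migration. However, extra cells would raise the signal, so this would tend to understate their migration defect. The Smad2-depleted cells remain growth-inhibited like the controls, so proliferation is also an unlikely explanation for their halved response. Lipofectamine exposure is shared, and comparing each siRNA with its own untreated baseline accounts for most remaining differences.

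The likeliest explanation is that the two responses have different Smad requirements. Growth inhibition depends mainly on Smad3, plausibly through induction of CDK inhibitors such as p21 and repression of MYC, with Smad2 dispensable at the depletion achieved. Full migration needs both, either because they regulate complementary motility genes or because the response depends on their combined dose. The remaining half could reflect residual protein, the other Smad or non-Smad signalling, so two halvings do not imply that a double knockdown would abolish it.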